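A millilitre of chloroform and methanol, shaken with a little cat faeces and then discarded, can make intestinal parasites easier to detect. The wash adds no parasite DNA. It removes substances that would otherwise survive extraction and slow the PCR used to find it.

Extra preparation can also do harm. Stripping human cells from blood cultures can yield impure DNA that quickly disables the pores of a sequencer, probably because contaminants carry over. In both cases, output reflects how well the detector tolerates the extract, as well as how much target it receives.

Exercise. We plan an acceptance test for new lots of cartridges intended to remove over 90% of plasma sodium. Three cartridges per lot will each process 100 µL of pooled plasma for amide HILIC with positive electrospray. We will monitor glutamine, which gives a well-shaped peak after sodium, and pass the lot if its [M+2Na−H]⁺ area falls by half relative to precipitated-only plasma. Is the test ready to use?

Solution. The test compares a crude extract with a clean one as though the detector responded equally to both. An interfering background depresses the crude reading, so cleaning can raise it. The cartridge here corresponds to the solvent wash, sodium to the inhibitors, and electrospray to the PCR or pores. One difference matters: sodium is also part of the ion being counted, which makes that ion an ambiguous gauge. Good lots could be rejected.

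The test needs changing. Successful desalting of plasma can increase [M+2Na−H]⁺ areas for polar amino acids that elute after sodium, probably because suppression restricts them more than sodium availability does. Only the earliest, least polar amino acids are expected to decline. Base acceptance on the sodium formate cluster at m/z 226.95, looking for a fall of over 90% against matched precipitated-only plasma. Record glutamine's protonated and adduct areas separately, and do not fail a lot because the adduct grows.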